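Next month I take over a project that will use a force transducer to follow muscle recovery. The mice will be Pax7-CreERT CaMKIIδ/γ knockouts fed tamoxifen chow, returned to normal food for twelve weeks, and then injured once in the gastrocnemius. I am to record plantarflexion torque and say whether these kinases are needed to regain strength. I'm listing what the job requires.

Dormant satellite cells can still hold CaMKII three months after tamoxifen, and measuring torque does nothing to get around that. Normal recovery might simply reflect cells that began repair with kinase available.

My first requirement is therefore a sort. I'll take satellite cells from the intact and once-regenerated legs of the same knockouts, plus controls, and test recombination and protein that day. Growing them up could erase the signal I'm looking for.

If deletion is efficient and protein drops only after repair, I favor injuring, allowing eight weeks, and recording torque after reinjury. I would abandon that idea if cleaner sorting or better tamoxifen delivery removed the signal from the intact leg. Equal deficits after one and two injuries would also persuade me that the extra round buys little.

I'll need Cre-negative and Cre-only controls, and a check for lingering deficits before reinjury. Fibers will have gained knockout nuclei, so I can't blame any weakness solely on satellite cells. I'll book the sorter now and hold the main cohort until I have the blot.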